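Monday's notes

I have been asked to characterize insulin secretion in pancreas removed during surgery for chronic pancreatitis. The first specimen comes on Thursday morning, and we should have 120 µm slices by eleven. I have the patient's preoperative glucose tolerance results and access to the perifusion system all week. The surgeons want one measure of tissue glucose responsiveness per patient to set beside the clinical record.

My trace will come from islets in tissue that has just been through a vibrating blade, so it will reflect both the patient and the preparation. Slicing dampens glucose-stimulated release for a while, apparently for longer than the usual washes last. If I measure on Thursday, I could blame pancreatitis for a passing injury. I will measure on Friday, after about 24 hours of recovery.

The tissue needs oxygen overnight, and submerged transwells could leave its center anoxic. I will use 35 mm perfluorocarbon-bottomed dishes coated with collagen and fibronectin, each holding up to three slices in 1 mL.

My medium will be BrainPhys at 5.5 mM final glucose, with 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Against self-digestion, I will add 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin. The dishes will stay humidified at 30 °C in atmospheric oxygen, with feeds every 8–12 hours.

On Friday I will shake the slices for 60–90 minutes at 37 °C in Krebs buffer containing 3 mM glucose. I will load three or four per chamber and flush with that buffer for 90 minutes at 100 µL/min. Then I will collect every minute through 3 mM glucose, 16.7 mM glucose, low glucose again and 30 mM KCl.

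Each fraction's insulin divided by the basal average gives the stimulation index, and I will report the area under that curve. I want a steady baseline and clear responses to both stimuli, though two phases may not appear. I will also inspect raw insulin, since leakage would depress the index.

Support for the rest is sparse, and fibrotic tissue may behave differently. I will therefore run adjacent slices on Thursday and compare within the patient. I cannot claim that 24 hours is ideal or that Friday's value equals secretion in the body.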